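A processing step tuned for one candidate can hold another back. Programs that rebuild transcripts from sequencing reads illustrate this. Trinity thrives on lightly trimmed reads, while SOAPdenovo-Trans misses many genes unless trimming is stricter, probably because residual errors or adapters disrupt it more. The right preparation depends on the recipient.

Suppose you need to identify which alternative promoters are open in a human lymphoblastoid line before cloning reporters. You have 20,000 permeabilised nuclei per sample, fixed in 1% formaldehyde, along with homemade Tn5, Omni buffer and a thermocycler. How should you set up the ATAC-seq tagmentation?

Your material differs from that for which the method was developed, so copying the standard conditions may waste its potential. Fixed nuclei are the second assembler here, and the customary 37 °C is light trimming. Faint promoters could drop off your cloning list.

For reasons still untested, 55 °C improves enrichment at transcription start sites about 1.5-fold in fixed nuclei while reducing it in native ones. It costs extra mitochondrial reads and a little enhancer coverage.

1. Prepare a 20 µL reaction containing 10 µL 2× Omni buffer, 1 µL loaded Tn5, 0.01% digitonin and 0.1% Tween-20.
2. Incubate at 55 °C for 30 minutes without shaking.
3. Reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours, then purify.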